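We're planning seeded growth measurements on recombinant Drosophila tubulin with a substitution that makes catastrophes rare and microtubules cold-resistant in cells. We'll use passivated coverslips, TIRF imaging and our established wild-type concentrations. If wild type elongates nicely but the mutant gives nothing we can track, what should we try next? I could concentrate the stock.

You would be adding more of a protein that may already assemble unusually well. Templated growth has an upper concentration limit as well as a lower one, because crowded subunits start building structures of their own. Easier assembly can bring that upper limit down.

Your mutant might thus be overloaded from the outset, and concentrating it would waste protein while making it seem inactive. For fly tubulin that is only a suspicion, so test it by going downward.

Dilute the pure mutant in small steps to well beneath the lowest concentration that supports wild type. If several points work only down there, compare the proteins by their slopes of rate against concentration. If none works, try a 1:1 blend, a tentative remedy borrowed from yeast. Match its totals to pure wild type, keep the wild-type half too dilute to grow alone, and confirm that separately. Those rates will describe only the blend.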